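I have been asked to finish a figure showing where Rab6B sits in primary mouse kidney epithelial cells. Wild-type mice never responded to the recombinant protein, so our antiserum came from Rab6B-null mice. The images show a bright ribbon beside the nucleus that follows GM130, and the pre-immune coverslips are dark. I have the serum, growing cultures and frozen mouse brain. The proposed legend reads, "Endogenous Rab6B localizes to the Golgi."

First I need to know whether these cells make Rab6B. It is enriched in neurons, whereas its paralog Rab6A is widespread and also sits on the Golgi. The immunized mice expressed Rab6A, but tolerance can fail, so they may have made antibodies that bind it. Those would give the same ribbon and would also be missing from pre-immune serum.

I will blot 25 µg of these cells beside brain and probe for each Rab6 family member. Purified standards on each blot, starting at 2–8 ng and adjusted to bracket my signals, will let me compare amounts. Because the proteins are so close in size, I will assign bands using knockout brain.

Then I will stain control, Rab6B-depleted and Rab6A-depleted cells identically, verifying both knockdowns. Signal that survives loss of Rab6B and disappears with Rab6A belongs to Rab6A. In that case I will adsorb the serum against purified Rab6A and retest it. If Rab6B is undetectable, I need different cells. For now, the legend can say only that the antiserum labels the Golgi.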